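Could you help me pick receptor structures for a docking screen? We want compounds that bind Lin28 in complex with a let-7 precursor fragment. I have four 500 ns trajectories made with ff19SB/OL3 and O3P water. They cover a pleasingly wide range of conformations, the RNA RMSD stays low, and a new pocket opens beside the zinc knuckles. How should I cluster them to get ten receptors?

Find out whether that pocket is damage before you cluster. O3P with ff19SB/OL3 can disorganize a bound protein, beginning at metal sites, long loops and termini, while the RNA looks normal. Clustering would then offer you broken structures as distinct receptors.

Plot protein RMSD alone, measure the zinc-ligand distances, and view the frames where the pocket opens. Lost coordination or a high, broad RMSD distribution is a warning. Check also whether fraying ends dominate the leading principal components.

Next, rerun with the zinc bonded or restrained, using both ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, with matching ions and about four 500 ns replicas apiece. Track interface and RNA tertiary contacts throughout any extension, because OPC can lose them over microseconds. The O3P evidence is narrow and involves unrestrained metals, so a matched O3P run with secured zinc would be informative too.

Take your ten receptors from sound fixed-charge runs, clustering on binding-site residues. If they lack variety, add enhanced sampling. Leave out a pocket that appears only as the knuckles fall apart.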